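A binding assay detects only those molecules whose recognition sites are open to the probe. Anything covering a site can make a plentiful target seem rare.

Under the electron microscope, certain antibody fragments appear on single HIV envelope subunits but not on stabilised assemblies of three. It looks as though binding breaks the assembly. More probably, neighbouring subunits cover the site, since a more open version can bind and remain intact.

On cells, the obstacle can be a sugar chain beside the envelope's receptor-binding site. An antibody against that site then reports little protein, although antibodies directed elsewhere find plenty. In both examples, the signal depends on the site's surroundings.

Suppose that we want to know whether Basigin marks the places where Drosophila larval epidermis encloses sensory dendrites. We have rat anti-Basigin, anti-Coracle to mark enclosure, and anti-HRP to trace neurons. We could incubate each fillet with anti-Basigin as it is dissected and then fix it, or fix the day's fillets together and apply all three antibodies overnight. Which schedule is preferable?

The schedules differ in whether the target's surroundings are altered before the probe arrives. Crosslinking can obstruct a site, and need not do so equally in every tissue. If fixation hides epidermal Basigin as subunits or sugars hide envelope sites, we might see only the neuronal protein and dismiss any association with enclosure.

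The analogy cannot tell us which tissue will suffer, and masking remains unproven here. It is a particular fact about this antibody that fixed-first fillets show neurons and neuromuscular junctions but no specific epidermal signal. Those bright structures cannot validate the epidermis.

Choose the first schedule. Apply anti-Basigin to live fillets at 1:100 in detergent-free saline for 15 minutes. Give three 3-minute PBS rinses, and fix in 4% paraformaldehyde for 18 minutes. Permeabilise with about 0.3% Tween-20, avoiding Triton X-100, before adding the counterstains. Because antibodies can cluster proteins on living cells, confirm the pattern with a Basigin GFP protein trap.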